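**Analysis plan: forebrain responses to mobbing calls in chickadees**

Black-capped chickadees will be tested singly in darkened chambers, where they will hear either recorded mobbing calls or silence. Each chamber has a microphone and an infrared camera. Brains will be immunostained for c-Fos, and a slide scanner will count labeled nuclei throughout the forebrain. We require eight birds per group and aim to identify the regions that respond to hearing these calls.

**Inclusion.** The primary comparison will include only awake, silent, nearly motionless birds. Calls may provoke hopping, which induces activity genes itself, so comparing all birds could label movement areas as auditory. A scorer blind to treatment will count hops, steps and wing movements during the session and preceding hour. No validated cutoff exists, so we will derive one from resting controls before viewing sections and apply it to both groups.

**Sample size.** A filmed pilot will estimate the qualifying fraction p in each group, and we will test about 8/p birds. If half qualify, that means sixteen. Losses of this size are only a rough expectation borrowed from zebra finches.

**Analysis.** A region will count as hearing-responsive when still listeners exceed still controls. Movers will be processed separately, and induction confined to them will be called movement-associated. We will not mask movement areas, because some also respond to sound. Labeling in cerebellar lobule VI or anterior striatum of still birds will trigger video review.

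**Reporting.** We will report every exclusion, since stillness may favor less responsive birds.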